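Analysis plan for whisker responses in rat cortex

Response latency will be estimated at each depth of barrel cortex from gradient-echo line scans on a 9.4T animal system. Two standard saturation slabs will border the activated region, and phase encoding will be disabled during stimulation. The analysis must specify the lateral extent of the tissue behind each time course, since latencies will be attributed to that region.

Lateral extent will be taken from a measured profile. In human gradient-echo line scanning at 7T, two vendor slabs leave a line wider than their nominal gap, by an amount that varies between set-ups. Human dimensions cannot be carried over to a rat system, but we will assume that our gap could also understate the width. Any signal surviving beside the target would be summed into its time courses.

After local shimming and transmit adjustment, we will collect a short pair of phase-encoded FLASH images, one with saturation and one without. Ten central profiles will be averaged. From these we will calculate the full width at half maximum, the share of signal outside that width, and the ratio of saturated to unsaturated centre signal.

The first gap will equal the width of the activated region. If the profile is too broad, we will reduce the gap in steps. Because narrowing it sacrifices signal within the line, overlap will be allowed only while enough centre signal remains for latency fitting. Functional runs will use the largest gap whose profile fits the region, and each animal's latencies will be reported with that measured width.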